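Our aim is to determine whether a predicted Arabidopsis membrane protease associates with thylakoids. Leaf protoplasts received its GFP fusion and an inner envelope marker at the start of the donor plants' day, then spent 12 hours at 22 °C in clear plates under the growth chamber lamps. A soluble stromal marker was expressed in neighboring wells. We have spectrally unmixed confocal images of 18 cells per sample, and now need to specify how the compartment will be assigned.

Proceed with ordinary colocalization analysis of the existing images. Thylakoid proteins can be misread as stromal when protoplasts are incubated in darkness, which allows import but may stall onward delivery. These cells were illuminated throughout expression, during the plants' own day, so that concern does not apply and no repeat incubation is needed. Calculate each cell's Pearson correlation with chlorophyll and with the envelope marker. Report thylakoid association if GFP follows chlorophyll while the stromal control remains distinct, envelope localization if it follows the envelope marker, and stroma if it resembles the soluble control.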